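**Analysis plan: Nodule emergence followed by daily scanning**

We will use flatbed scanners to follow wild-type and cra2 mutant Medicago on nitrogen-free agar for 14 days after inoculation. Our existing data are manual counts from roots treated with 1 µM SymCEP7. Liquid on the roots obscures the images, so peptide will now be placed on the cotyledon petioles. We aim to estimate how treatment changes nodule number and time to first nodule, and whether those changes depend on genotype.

**Doses.** We will not rely on 1 µM alone, because its effect reverses on petioles and would make a promoter look like an inhibitor. Shoot delivery avoids the root endodermis and probably increases receptor exposure. Each genotype will receive water or 1 pM to 1 µM in tenfold increments, beginning at inoculation. We will use about 24 plants per group and repeat the experiment independently.

**Predictions.** Wild-type counts should rise at 10 pM to 10 nM and resemble water at 100 nM. At 1 µM, nodules should be scarcer and emerge later. The positive control will be 10 nM.

**Models.** Concentration will enter as a categorical factor, because a monotonic term would blur opposing effects. Final counts and emergence times will be contrasted with water using two-sided tests, accounting for plate, run and multiple comparisons.

**Interpretation.** We will examine the low doses before declaring delivery unsuccessful. Promotion should be absent in cra2. In separate seedlings, 10 nM should raise shoot miR2111 precursor expression at 48 hours only in the wild type.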